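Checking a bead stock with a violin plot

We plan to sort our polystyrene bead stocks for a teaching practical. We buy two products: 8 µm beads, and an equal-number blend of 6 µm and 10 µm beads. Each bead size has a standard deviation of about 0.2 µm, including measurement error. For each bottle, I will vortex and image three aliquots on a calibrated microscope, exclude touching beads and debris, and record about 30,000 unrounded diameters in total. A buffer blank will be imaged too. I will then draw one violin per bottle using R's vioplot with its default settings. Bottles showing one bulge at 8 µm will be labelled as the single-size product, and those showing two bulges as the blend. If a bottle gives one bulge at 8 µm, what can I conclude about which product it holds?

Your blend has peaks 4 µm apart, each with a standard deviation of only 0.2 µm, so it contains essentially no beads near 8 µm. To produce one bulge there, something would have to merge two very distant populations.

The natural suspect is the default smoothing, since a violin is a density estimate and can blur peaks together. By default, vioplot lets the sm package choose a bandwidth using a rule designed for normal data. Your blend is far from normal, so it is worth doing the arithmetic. Since the smoothing actually applied depends on the implementation, it is safest to work backwards from what would fool you. With Gaussian smoothing, each plotted peak has a variance equal to the real variance plus the square of the bandwidth. Two equal peaks become one when the resulting standard deviation reaches half their separation. For sizes just 0.5 µm apart, a bandwidth of 0.15 µm would do it, and a single bulge would tell you little. For your 4 µm gap, it would take almost 2 µm, nearly half the range of the data. An automatic choice would not plausibly be that wide with 30,000 beads, so the blend will show two bulges even if they look fattened.

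Settling could weaken one bulge but could not move the other to 8 µm, and your calibration, blank and exclusions cover scale errors, debris and doublets.

With only these two products in question, a bottle showing one bulge at 8 µm holds the single-size beads, and you can label it accordingly.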